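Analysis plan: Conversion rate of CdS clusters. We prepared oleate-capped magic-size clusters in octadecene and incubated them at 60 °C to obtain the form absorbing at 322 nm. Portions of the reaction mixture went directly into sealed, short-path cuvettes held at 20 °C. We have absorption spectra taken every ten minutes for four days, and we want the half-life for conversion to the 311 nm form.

A hurried verdict that oleate invalidates these data would discard a sound experiment. Oleate clusters can form ordinary quantum dots during purification, which is why structural powders are better made with phenylacetate. Our samples were never purified, and their temperature, which itself switches the isomer, was fixed.

We will therefore keep the oleate data, plot absorbance at 322 nm against time, and find when it has fallen halfway to its final plateau. Since cluster behavior is not consistent across laboratories, we will also confirm that no longer-wavelength absorption develops.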